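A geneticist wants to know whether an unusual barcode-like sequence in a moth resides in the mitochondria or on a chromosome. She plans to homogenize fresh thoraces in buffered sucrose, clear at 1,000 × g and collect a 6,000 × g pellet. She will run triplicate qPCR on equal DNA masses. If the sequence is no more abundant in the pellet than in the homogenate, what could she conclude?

The inference depends on a fraction whose identity comes from a single physical behavior. Unrelated components can share such behavior, leaving a sample much less pure than its name suggests. On protein blots, for instance, an unidentified protein running between the two tubulins can be scored as tubulin until specific antibodies locate the real ones.

Here the assumed occupant is mitochondrial DNA, and its companion is nuclear DNA. If the pellet contains them in their original proportions, even a true mitochondrial sequence will show no enrichment, and she could wrongly assign it to a chromosome.

In moth thorax, a great deal of nuclear DNA passes the 1,000 × g step, leaving the 6,000 × g pellet unenriched and possibly depleted in mitochondrial DNA. The supposed result therefore cannot locate the sequence.

She should keep the intermediate supernatant and spin it at 13,000 × g for 10 minutes at 4 °C. Using known mitochondrial and single-copy nuclear genes, she should adjust the intermediate force until this final pellet is strongly enriched, then test which marker her sequence follows from homogenate to final pellet.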